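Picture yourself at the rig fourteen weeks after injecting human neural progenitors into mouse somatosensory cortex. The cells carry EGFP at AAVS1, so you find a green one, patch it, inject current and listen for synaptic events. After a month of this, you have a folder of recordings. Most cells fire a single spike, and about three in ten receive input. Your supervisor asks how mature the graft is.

Before you answer, think about who chose those cells. The reporter did. And a reporter can go quiet as a progenitor turns into a neuron, even in a so-called safe harbor. If the most developed neurons go dark, you have spent a month selecting the youngsters. We have only thin, descriptive evidence on this, so you need to find out how much it matters in your mice.

The measurement that counts most is a census. Stain with STEM121 to find human cells and MAP2 to find neurons. Turn off the green display, pick your neurons, and only then turn it back on. Call each one bright, dim or negative. The share you could have targeted in each mouse is f. Use EGFP's own light, matched to what you see in live slices, because you had no antibody helping you at the rig.

Now add SOX2 and DCX staining. Are immature cells easier to see than mature ones? Does the gap widen in older grafts? That is your warning. Go back to the dish as well, confirm that virtually everything starts green, and see whether it fades with differentiation.

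What could this do to your answer? Suppose f is 0.4. Multiply by your three in ten, and visible neurons with input make up 12% of all graft neurons. The unseen 60% might all have input, or none might. So the truth is between 12% and 72%, before we even discuss sampling error.

To close that gap, patch dim and dark cells too. Fill every cell with red dye, log its brightness and its position in the core or among host cells, and stain to prove it is a human neuron. Weight the visible result by f and the invisible result by one minus f, then add them.

Until then, tell your supervisor that the green cells look immature and that more advanced neurons may have been missed. Promise no more, because human neurons really are slow, and spontaneous events can come from other grafted cells. If f turns out close to one, you can largely stop worrying.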